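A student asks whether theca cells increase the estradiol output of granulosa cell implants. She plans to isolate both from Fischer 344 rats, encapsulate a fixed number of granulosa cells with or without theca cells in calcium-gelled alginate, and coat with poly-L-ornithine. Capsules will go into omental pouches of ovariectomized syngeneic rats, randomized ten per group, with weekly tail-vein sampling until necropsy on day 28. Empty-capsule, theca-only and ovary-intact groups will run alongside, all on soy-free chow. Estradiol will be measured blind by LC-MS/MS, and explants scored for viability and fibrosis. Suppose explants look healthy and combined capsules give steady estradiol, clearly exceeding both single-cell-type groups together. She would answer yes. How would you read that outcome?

Once implanted, these cells must live on diffusion while the omentum establishes a blood supply around the capsules. Combined capsules contain more cells and could become more hypoxic, but that would tend to work against the observed advantage. Poly-L-ornithine can also provoke fibrosis, yet healthy explants and sustained output argue against serious isolation from the host.

The hormonal surroundings matter too. Ovariectomy raises LH and FSH, encouraging theca cells to make androgen and granulosa cells to aromatize it. Rat adrenals supply little androgen, so granulosa cells alone are probably short of substrate. Relieving that shortage is a real way for theca cells to increase output. As estradiol rises, feedback should if anything reduce gonadotropin drive in the combined group, again narrowing the difference.

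Estradiol leaving the omentum enters the portal circulation, and the liver removes much of it before it reaches the tail vein. Serum levels therefore understate secretion relative to intact ovaries. However, all implant groups share that route, so it is unlikely to explain a clear difference among them.

Could the additional estradiol have another source? Granulosa cells contaminating the theca preparation would meet abundant androgen in the theca-only capsules too, so that group accounts for their contribution. Ovarian remnants should not favor one randomized group, empty capsules establish the host background, and LC-MS/MS makes cross-reacting steroids an unlikely explanation. Theca cells might improve granulosa survival or proliferation, but her question concerns output per implant, so either would still count.

I would accept her answer as it stands. With that outcome, I am fairly confident that theca cells increase the estradiol output of these implants over 28 days, and the risk of a misleading comparison seems low.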